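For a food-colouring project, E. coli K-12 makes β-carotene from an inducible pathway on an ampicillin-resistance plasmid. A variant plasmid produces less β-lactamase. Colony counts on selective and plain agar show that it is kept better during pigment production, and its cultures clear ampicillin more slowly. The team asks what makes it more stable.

Selective colonies divided by plain colonies gives retention, R = carriers/(carriers + plasmid-free cells). Weakening the marker could raise R by preserving drug, which suppresses plasmid-free cells, or by making carriage cheaper. Thus G = R(variant) − R(original), measured with ampicillin, mixes both effects.

Removing ampicillin eliminates the first, so induce both strains without it and recalculate G at matching times. If G shrinks, selection contributes. If G holds, as it can in T7 protein production, lower burden is the probable but unproven cause. Pigment cultures need their own test.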